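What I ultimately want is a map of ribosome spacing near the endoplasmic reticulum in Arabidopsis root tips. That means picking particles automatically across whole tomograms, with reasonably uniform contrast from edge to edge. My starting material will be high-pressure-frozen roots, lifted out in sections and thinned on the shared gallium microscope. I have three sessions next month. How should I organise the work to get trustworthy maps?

I need to secure evenly thinned lamellae first. Curtains, the streaks along the milling direction, could make picking patchy and distort my spacings. Just polishing gently with the top bare doesn't suppress them enough in these roots. Capping, polishing at 1 nA and coating together give an intact protective layer with very little streaking.

Unless our routine already yields smooth lamellae, I'll try that on roughly 5 µm sections on silver-coated film. The tops get 20 seconds of organometallic platinum, with the injector perpendicular to the grid. Next I'll turn the grid perpendicular to the beam and run a cleaning cross-section on each face (30 kV, 1 nA, 4 µm z-depth). Back at 10°, the faces get a 60-second coat.

Not every lab gets the same outcome, so session one is my check. Three sections will be polished at 1 nA before capping and three after, all from one block on one grid, and scored blind by cryo-TEM. If both sets streak alike, I'll inspect the coat, contamination and roots. Otherwise, the mapping sessions get whichever order comes out smooth.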